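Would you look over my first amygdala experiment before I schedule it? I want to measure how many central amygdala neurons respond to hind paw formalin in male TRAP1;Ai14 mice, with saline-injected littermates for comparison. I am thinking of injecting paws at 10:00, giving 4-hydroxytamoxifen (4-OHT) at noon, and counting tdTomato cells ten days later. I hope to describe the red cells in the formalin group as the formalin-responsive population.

Taken at face value, that count would credit formalin with labeling that an injection alone can produce. In male TRAP1 mice, paw saline raises central amygdala labeling when 4-OHT comes two hours afterward. Your controls would be elevated, and you could not say which red cells in a formalin mouse had needed formalin. The extra labeling may come from restraint and puncture or from the discomfort of fluid in the paw.

Move your 4-OHT to 15:00. At five hours, saline leaves labeling near the unstimulated level, and formalin still gives much more. Noon is closer to peak Fos, but your claim depends on the gap between the treatments.

Here is how I would run it.

1. Spread each litter across both treatments. Practice the injection hold with every mouse for five days beforehand.
2. From 10:00, give formalin or an equal volume of saline to the awake mice. Mix the treatment order, note the times, and return the animals to their cages.
3. In the afternoon, make up fresh 4-OHT at 5 mg/mL in saline with 5% DMSO and 5% Tween-80.
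4. From 15:00, inject 50 mg/kg intraperitoneally, so that a 28 g mouse receives 0.28 mL. Dose each animal five hours after its own paw injection, whichever treatment it had.
5. Collect the brains ten days later, as you intended, and have someone code the slides.
6. Count the same anatomical levels in every brain, reduce them to one value per mouse, and compare the groups on those values.

Nobody has established whether early and late dosing capture different formalin-activated neurons, so state the delay when you write this up. Describe your cells as those tagged five hours after formalin, and report their number beside the five-hour saline count.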